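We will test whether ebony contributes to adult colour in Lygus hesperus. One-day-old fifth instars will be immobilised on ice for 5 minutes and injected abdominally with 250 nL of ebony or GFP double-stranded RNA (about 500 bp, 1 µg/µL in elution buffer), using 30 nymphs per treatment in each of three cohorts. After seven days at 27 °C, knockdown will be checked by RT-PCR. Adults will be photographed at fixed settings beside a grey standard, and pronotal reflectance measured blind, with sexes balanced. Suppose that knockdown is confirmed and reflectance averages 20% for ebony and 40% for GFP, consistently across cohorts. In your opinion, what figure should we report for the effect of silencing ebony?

The figure depends on whether the GFP group is the right baseline. Insects melanise in response to injury, so it is reasonable to ask whether chilling, the needle or double-stranded RNA itself could have darkened the adults. To explain this difference, however, those effects would have to be much stronger in the ebony group. Both groups receive the same chilling, wound, buffer and dose of similarly sized RNA at the same age, so any general effect of the procedure is already included in the 40% control value. Wound melanisation is also mostly local, and the pronotum is measured away from the abdominal injection site, on new cuticle after a moult.

The rest of the design supports a direct reading. Fixed camera settings and a grey standard make the images comparable, blinding prevents scoring bias, and balancing the sexes keeps sex differences out of the comparison. Knockdown is confirmed and the result repeats in three cohorts. The direction also fits the biology: Ebony joins dopamine to β-alanine to make a precursor of pale cuticle, so reducing it leaves more dopamine for dark melanin.

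Report that silencing ebony lowered mean pronotal reflectance by 20 percentage points, from 40% to 20%, with a confidence interval that accounts for cohort. That is a 50% reduction relative to GFP-injected controls.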